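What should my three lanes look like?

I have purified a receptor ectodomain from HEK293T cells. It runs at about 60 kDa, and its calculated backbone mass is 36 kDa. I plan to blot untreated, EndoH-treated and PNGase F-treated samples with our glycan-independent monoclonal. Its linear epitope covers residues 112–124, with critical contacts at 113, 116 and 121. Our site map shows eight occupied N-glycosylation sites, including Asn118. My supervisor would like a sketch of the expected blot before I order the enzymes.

Best answer: A Western band appears when protein reaches the membrane and the antibody still recognizes it. Digestion can affect recognition as well as mobility, and you should plan for a faint or blank PNGase F lane.

The tempting sketch has its darkest band there, since the protein is uniform in size and uncovered. However, PNGase F converts each glycosylated asparagine to aspartate. That puts a negative charge at 118, between your contacts. An antibody can do without the sugar and still reject the altered peptide, even though 118 is absent from its contact list.

1. Mark all sites within or beside residues 112–124, in case Asn118 has neighbours.
2. Draw the untreated band at 60 kDa. Unless someone has shown binding after PNGase F, draw that lane as a dashed outline at 36 kDa, labelled "protein present but possibly undetected".
3. Treat EndoH separately. It leaves the asparagine intact with one sugar attached, so detection may survive. Draw a smear from 60 towards 36 kDa for mixed glycans, or little shift for mostly complex ones. Check which your cells produce.
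4. Stain the same digests for total protein, and probe a duplicate blot for a tag or an epitope far from any glycan. Include an enzyme-only lane, because PNGase F runs near 35 kDa and could pass for your product.
5. Read any blank against these controls. A stained band with a positive duplicate means lost recognition. If both blots are blank, check transfer. If the stained product is missing too, suspect protein loss.
6. If you need the cause, compare binding to synthetic epitope peptides with asparagine or aspartate at 118.

The evidence for this failure is narrow, and the charge explanation is plausible but unproven. Some antibodies bind better after digestion, so let your controls settle how yours behaves.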